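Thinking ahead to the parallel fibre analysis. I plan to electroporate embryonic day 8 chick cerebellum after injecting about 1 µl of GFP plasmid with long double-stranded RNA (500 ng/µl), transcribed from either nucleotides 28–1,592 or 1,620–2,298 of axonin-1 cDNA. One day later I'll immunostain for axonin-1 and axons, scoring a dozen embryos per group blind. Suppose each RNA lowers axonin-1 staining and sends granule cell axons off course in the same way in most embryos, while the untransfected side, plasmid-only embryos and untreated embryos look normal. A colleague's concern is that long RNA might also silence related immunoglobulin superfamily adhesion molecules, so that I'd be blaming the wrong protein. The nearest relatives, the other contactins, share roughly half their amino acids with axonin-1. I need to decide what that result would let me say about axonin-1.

Let's draw the two RNAs along the cDNA. They don't overlap, so Dicer will cut them into different pools of roughly 21-nucleotide guides. For your colleague's explanation to work, both pools must silence a relative, or different relatives giving the same defect.

How likely is that? Efficient cleavage needs a nearly perfect match over most of a guide. Half the amino acids in common suggests roughly 55–60% nucleotide identity, or eight or nine mismatches in a typical window. Conserved patches could do better, but synonymous codon differences usually break those up, and we would need effective matches in both fragments. Weaker seed matches are diluted across many different guides. We can align both fragments against the chick contactins to check, but shared cross-silencing is unlikely.

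We should also ask whether any long double-stranded RNA would disturb axons, since plasmid alone doesn't test that. Chick embryonic neural tissue generally tolerates it, and a general stress response would more likely cause cell loss or stunted growth than consistent misrouting with loss of the targeted protein. An unrelated long RNA would be a useful addition, but I would expect it to look normal.

With two independent RNAs lowering axonin-1 and producing the same defect, and with normal controls, we could say that axonin-1 is required for correct guidance of granule cell axons at this stage. Related contactins are an improbable explanation. We would leave open which binding partner is involved and whether axonin-1 is needed on the misrouted axon itself or on its neighbours.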